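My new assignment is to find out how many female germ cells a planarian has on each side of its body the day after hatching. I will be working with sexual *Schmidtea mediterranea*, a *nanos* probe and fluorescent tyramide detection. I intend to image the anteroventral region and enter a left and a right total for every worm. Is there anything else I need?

I need *piwi-1* too. This germ cell and neoblast marker is undetectable in roughly 60% of the cells I was going to count, so my totals would be about two and a half times the double-positive ones. Switching to *klf4l* would miss nearly half of those double positives.

I will check overlap in several day-old worms, making sure that neoblasts equally deep stain clearly. If many cells lack *piwi-1*, my first choice will be to count double positives on each side, with *nanos*-only cells in their own column, marked unidentified.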